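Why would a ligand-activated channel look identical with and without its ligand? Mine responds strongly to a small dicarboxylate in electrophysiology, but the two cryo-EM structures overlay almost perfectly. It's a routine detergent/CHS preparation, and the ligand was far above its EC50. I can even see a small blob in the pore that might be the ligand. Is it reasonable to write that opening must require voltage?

Not yet. All you can write is that you found no ligand-dependent change with cholesteryl hemisuccinate (CHS) present.

CHS is a sterol carrying a carboxylate. If your pore has fenestrations facing the membrane, the sterol can sit in one while the succinate grabs the arginines your ligand needs. The apparent result is a channel stuck in lipid-plugged states in both samples. Being above the EC50 doesn't protect you, as CHS piles up in micelles. Nor does your blob, since ligand can bind in one place while being excluded from another.

Here is what I'd do, and the second item matters most.

1. Reopen your maps and look for sterol-shaped density whose head reaches the suspected binding residues.
2. Make a fresh batch with no CHS at any stage. Dropping it only at gel filtration may leave some bound. Dodecyl maltoside extraction followed by LMNG exchange can work, but keep other variables steady. Collect both apo and ligand data so you know which change caused what.
3. Run focused classification on the pore and fenestrations in C1, working equally hard on all datasets. Imposed symmetry blurs lipids, and the interesting class may be small. Watch side chains and pore contents, since unplugging can shift the backbone by just an ångström or so.
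4. Work out what any remaining tubes are. Lengths of 16–18 carbons point to phospholipid, versus about ten for LMNG tails. Tandem mass spectrometry of extracted lipids confirms presence only, not location.
5. Profile the pore radius with and without those lipids to tell a plug from a protein constriction. Bare chloride needs around 1.8 Å.
6. Mutate the contacts and patch the mutants, then simulate permeation under voltage. Even a wide class might not conduct as it stands.

Be aware that this idea comes from one channel, with competition inferred rather than measured, and lipid gating in real membranes is unproven. It is much less likely if your site is inaccessible from the membrane. Should the CHS-free pair look just like the old one, voltage and bilayers are the right next experiments.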